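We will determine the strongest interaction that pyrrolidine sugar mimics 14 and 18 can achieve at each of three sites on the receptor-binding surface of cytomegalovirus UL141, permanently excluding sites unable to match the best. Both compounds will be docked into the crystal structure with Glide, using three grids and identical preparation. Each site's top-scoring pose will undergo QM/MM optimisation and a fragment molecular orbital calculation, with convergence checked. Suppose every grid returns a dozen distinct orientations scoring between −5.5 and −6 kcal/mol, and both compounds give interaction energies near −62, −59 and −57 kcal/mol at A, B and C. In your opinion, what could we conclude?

The gaps to be resolved are 3 kcal/mol between A and B and 5 between A and C, or about 5–8% of the interaction energies. The question is whether one pose per site can represent the strongest achievable interaction that precisely.

A dozen orientations span only 0.5 kcal/mol in docking score, well inside Glide's typical error of roughly 2 kcal/mol. The top pose is therefore almost an arbitrary choice. Fragment molecular orbital energies are far more sensitive to geometry: one hydrogen bond can contribute roughly 5 kcal/mol, and a salt bridge to a protonated pyrrolidine can contribute tens. Distinct orientations could easily differ by 10 kcal/mol or more, exceeding both gaps.

QM/MM optimisation relaxes a pose locally and will rarely reorient it, so convergence does not establish that the best arrangement was found. Agreement between two related compounds offers little protection, since both may inherit the same scoring bias.

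The results show only that the selected poses interact favourably and comparably at all three sites. A is not established as best, and neither B nor C should be excluded. The distinct near-tied poses at every site should be optimised and evaluated, with consistent solvation treatment, before the best energies are compared.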